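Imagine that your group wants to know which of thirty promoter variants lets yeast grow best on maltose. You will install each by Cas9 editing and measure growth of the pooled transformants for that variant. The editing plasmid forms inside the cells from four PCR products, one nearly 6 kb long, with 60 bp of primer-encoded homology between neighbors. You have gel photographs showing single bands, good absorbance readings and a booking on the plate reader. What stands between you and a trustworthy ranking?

Most people would trust their high-fidelity enzyme, transform, and measure whatever grows. But a long amplicon can be missing its overlaps, and losing 60 bases from 6,000 changes neither measurement noticeably. Yeast can close up the marker and origin without that piece. The resulting cells pass selection with their old promoter, so your growth curves partly measure how many cells escaped editing.

Your most valuable step comes before transformation. First, design primers of around 20 nucleotides against the outermost bases of each product. You cannot substitute the tailed primers, since they would rebuild the very sequence you are looking for.

Second, purify and dilute each product and re-amplify it. Alongside it, run a tube without template and, if possible, one containing correctly assembled plasmid.

Third, read the outcome, making sure the blank is empty. If only the plasmid amplifies, suspect incomplete ends. If the plasmid fails too, fix the assay. If your product amplifies, at least some molecules are intact.

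Fourth, remake any failed product from its original template with a different polymerase, such as PrimeSTAR GXL, and repeat the test. Do this before padding primers or splitting the fragment. Accept a somewhat higher error rate, because a perfectly copied gene is useless if it never enters the plasmid. Keep your usual enzyme for pieces that pass.

Fifth, transform about 50 fmol of each plasmid piece with 500–1000 ng of each donor.

Sixth, genotype colonies for each variant and divide the number edited by the number tested. In unedited colonies, run PCR across all plasmid junctions. If those around one piece keep disappearing, remake that piece. Sequence any plasmid you will use again.

The evidence for incomplete ends is slim and indirect, so let those checks tell you whether the switch helped. Even good preparations may leave a fifth to a half of colonies unedited. Build your pools from confirmed colonies, and then compare growth.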